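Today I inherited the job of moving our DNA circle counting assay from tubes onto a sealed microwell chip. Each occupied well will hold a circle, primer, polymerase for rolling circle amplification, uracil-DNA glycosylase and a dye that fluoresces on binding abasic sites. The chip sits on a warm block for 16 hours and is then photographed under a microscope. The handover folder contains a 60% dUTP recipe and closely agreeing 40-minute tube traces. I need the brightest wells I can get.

The camera will see hour 16, and the folder only tells me about minute 40. In this chemistry, plentiful dUTP gives a head start lasting roughly 100 minutes, yet fractions below about 2% tend to end up brighter. A microwell still holds synthesis, excision and labeling together, so I should expect the same reversal. Close agreement among early traces says nothing about a later crossing.

Quenching between closely spaced dyes may be responsible, perhaps along with dye exhaustion or poorer synthesis. Since the cause is unsettled, I will have to measure the optimum.

First, I will lock imaging at 16 hours and pencil in 1% for dUTP/(dUTP + dTTP).

Second, I will load separate arrays at 0, 0.5, 1, 2, 10 and 100%, plus the inherited 60%. Each gets 1 mM combined dUTP and dTTP, 1 mM of each remaining nucleotide, 50 µM dye and 20 U/mL glycosylase, at 37 °C.

Third, I will check the dye supply. Potential sites equal the fraction times the combined dUTP and dTTP consumed, so complete consumption would match my dye at 5%. A single circle may use far less, which makes that figure only a rough guide.

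Fourth, I will image at intervals through all 16 hours, with fixed exposure and fresh fields to limit bleaching. I will subtract the intensity of the dUTP-free wells and rank occupied wells using the final images. This ranking decides the recipe.

Fifth, I will see whether the low fractions are still gaining after the high ones level off. If 0.5% is best, I will try 0.25 and 0.1%. Then I will repeat the best setting and its neighbors on new chips.

Neither 1% nor 100 minutes is established for this chip. I will measure the gain here, and titrate afresh whenever we change the circle, enzyme, dye or nucleotide concentration.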